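Luminescent interaction screens aim to identify proteins that bind each other. To allow for expression, each pair's signal is divided by the product of two control signals. Background can grow less than proportionally with that product, so division promotes scarce non-binders over abundant binders.

Likewise, a protein fragment displayed on cells is often expressed relative to its carrier molecule. Destroying the source protein can raise both, probably because fragment supply limits carrier numbers, and part of the effect vanishes. Neither denominator behaves as assumed.

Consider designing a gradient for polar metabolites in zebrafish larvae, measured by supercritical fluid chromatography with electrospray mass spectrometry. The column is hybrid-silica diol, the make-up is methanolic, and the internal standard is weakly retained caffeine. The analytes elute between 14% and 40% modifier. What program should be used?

Here too the denominator may have influences of its own, which division passes to every result. Caffeine stands where the controls and carrier stood. A low start elutes it in CO2-rich fluid, where areas can fluctuate despite make-up flow and constant retention, probably from spray pulsing. This produces random error that hides modest differences, and recalibration cannot remove it.

Start instead at about 10%, slightly below the first analyte, and run to 50%. As supporting evidence is limited, compare the precision of areas and ratios over six spiked-matrix injections each at 10% and 2%. Confirm that early analytes separate, and substitute a standard eluting among them if caffeine no longer clears the front.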